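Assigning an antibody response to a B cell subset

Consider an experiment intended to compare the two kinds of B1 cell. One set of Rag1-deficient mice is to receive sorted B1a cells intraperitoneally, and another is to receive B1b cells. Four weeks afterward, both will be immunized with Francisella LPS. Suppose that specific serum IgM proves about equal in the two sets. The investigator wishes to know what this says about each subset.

Such titers arise from whichever cells populate the host after reconstitution. B1a recipients can by then carry both subsets, so equal titers do not establish equal responsiveness. Because laboratories obtain differing results, examine every recipient. Separate lavaged B1 cells by CD5, and obtain each subset's number by multiplying its fraction of live cells by the live cell total. If the input phenotypes persist, compare the groups directly. If they have mixed, credit neither subset from titers or final counts alone, and report each response under the population transferred.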